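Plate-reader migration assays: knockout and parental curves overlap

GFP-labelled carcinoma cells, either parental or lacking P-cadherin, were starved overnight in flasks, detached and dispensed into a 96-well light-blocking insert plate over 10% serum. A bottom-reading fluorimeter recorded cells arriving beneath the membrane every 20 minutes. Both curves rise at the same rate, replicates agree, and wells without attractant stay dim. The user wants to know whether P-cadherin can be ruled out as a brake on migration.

Overlapping curves can arise when detachment strips the parental cells of their junctions and serum draws them through the pores before they reconnect. They then move as freely as knockouts, and frequent readings cannot recover the lost difference.

To correct this, move the starvation onto the membrane. Wash the cells and seed about 120,000 per cm², multiplying by the manufacturer's membrane area, so that neighbours touch. Hold them for 12 hours with medium free of serum, insulin and IGF1 in both chambers. Then lift the insert plate gently into a receiver containing 10% serum, leaving the upper medium serum-free. Read immediately to record any early crossing, and follow for 6–24 hours. Divide the knockout's gain in signal by the parental gain within each run, allowing for any difference in brightness per cell.

Accept overlapping curves only if spare parental inserts show viable cells with α-catenin at their borders at transfer. Support for this remedy comes from one adhesion protein in melanoma, so test it in your line by comparing dense with sparse and settled with fresh cells, at equal total starvation.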